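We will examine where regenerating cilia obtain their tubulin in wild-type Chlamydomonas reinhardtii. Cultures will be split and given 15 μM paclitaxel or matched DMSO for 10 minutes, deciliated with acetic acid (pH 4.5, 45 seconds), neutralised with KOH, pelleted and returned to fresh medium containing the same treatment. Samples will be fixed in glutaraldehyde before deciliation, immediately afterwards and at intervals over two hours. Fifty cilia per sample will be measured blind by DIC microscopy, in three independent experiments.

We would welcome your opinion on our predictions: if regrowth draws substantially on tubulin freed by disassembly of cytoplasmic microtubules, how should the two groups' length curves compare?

The prediction rests on paclitaxel keeping tubulin locked in cytoplasmic microtubules. If regrowth needs that tubulin, treated cells must manage with their existing soluble pool and new synthesis, which takes time to increase after deciliation.

A false negative could arise with every control looking normal if the drug failed to hold the microtubules, either because too little entered or because the acid shock overcame it. Ciliary lengths alone cannot reveal this. However, Chlamydomonas microtubules are sensitive to paclitaxel at micromolar concentrations, the drug is membrane-permeant, and 15 μM is well above the concentrations needed to bind polymerised tubulin. Pretreatment and its inclusion in the recovery medium also leave little opportunity for washout. Stabilisation would have to fail largely, rather than merely be incomplete, to erase a substantial dependence, and that is the less likely outcome. Tubulin staining of a parallel sample just after the shock would be worthwhile before interpreting overlapping curves.

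A false positive could arise if paclitaxel drew soluble tubulin into extra polymer or acted directly on the growing axoneme. Axonemal microtubules are already very stable, so a large direct inhibition is not expected. Sequestration is more credible and limits how specifically a delay can be attributed to blocked disassembly, but it acts in the predicted direction and would not reverse the comparison.

If the hypothesis holds, both groups should start with similar lengths and fall to essentially zero after the shock. DMSO cells should then regrow rapidly, slowing as they approach their original length of roughly 10–12 μm over 60–120 minutes. The paclitaxel curve should lie below theirs, with a longer lag or shallower initial slope, and the clearest gap should appear within roughly the first hour. New synthesis may allow partial or complete catching up, so early growth rate is more informative than the two-hour length.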